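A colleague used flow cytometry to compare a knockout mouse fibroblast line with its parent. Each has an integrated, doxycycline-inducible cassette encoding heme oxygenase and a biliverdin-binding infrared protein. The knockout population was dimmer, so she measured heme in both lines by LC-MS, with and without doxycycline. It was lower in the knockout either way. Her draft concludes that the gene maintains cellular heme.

The conclusion is premature because every sample carried a heme-consuming cassette. Withholding doxycycline may leave some oxygenase, which the two genotypes could tolerate differently. LC-MS would then accurately measure a deficit that might become a surplus without the cassette. Such reversal rests on sparse bacterial evidence, so she should test it here.

She should culture cassette-free parent and knockout alongside the induced and uninduced lines, measure heme per unit protein in biological replicates, and calculate each knockout-to-parent ratio. Only the cassette-free pair estimates what the knockout itself does.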